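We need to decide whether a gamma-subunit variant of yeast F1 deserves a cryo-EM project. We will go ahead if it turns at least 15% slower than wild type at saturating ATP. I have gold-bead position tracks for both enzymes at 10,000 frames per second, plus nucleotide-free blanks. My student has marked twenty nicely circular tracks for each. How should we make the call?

Return to all single-bead tracks first. Choosing circles can exclude most rotors and favor slow ones, enough to create or hide your 15% difference if the variants are affected unequally. Angle tracking cannot rescue blobs, because noise loses turns.

Compute the power spectrum of x + iy, with forward power F and reverse power R. Above the drift frequencies, require sum(F − R)/sum(F + R) of at least 0.15, tightening until almost no blanks pass. Take each speed from the center of a Gaussian fitted to F − R during spinning, then compare the enzymes' means with confidence intervals.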